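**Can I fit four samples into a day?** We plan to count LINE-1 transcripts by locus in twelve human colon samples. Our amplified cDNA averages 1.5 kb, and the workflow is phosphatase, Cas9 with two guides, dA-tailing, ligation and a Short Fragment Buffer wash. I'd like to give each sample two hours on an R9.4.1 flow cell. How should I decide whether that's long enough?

**Best answer:** Your timetable depends on a step that is assumed to abolish an activity, without anyone measuring what's left. Such steps often merely reduce it, and the remainder can have a large effect. Fly geneticists know this from a supposed null allele of the receptor Draper, which still makes some protein and allows mostly normal pruning of neurons, unlike a true null.

Your supposed null is dephosphorylated cDNA. It retains its 3′ hydroxyls, and has twenty times as many per microgram as 30 kb genomic DNA. These probably become half-ligated to adapters, which survive your wash and occupy over half the pores. Short runs would miss weakly expressed loci, and a pilot would exaggerate the time that you need.

Phosphatase isn't sufficient for this input, so change the preparation before timing anything. Start by treating 2 µg with 20 U terminal transferase, 0.1 mM ddGTP and 0.25 mM CoCl₂ for two hours at 37 °C. Heat at 75 °C for 20 minutes and purify. After cutting, digest Cas9 with thermolabile protease, worth about fourfold in yield, and inactivate it. Check that hardly any pores show adapter, then set your run length from that library's on-target reads per minute.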